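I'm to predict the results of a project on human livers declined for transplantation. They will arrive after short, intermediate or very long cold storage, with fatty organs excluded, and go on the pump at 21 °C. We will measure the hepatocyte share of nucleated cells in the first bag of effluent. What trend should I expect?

Fragile, fat-laden cells would be the usual concern, but those organs are excluded.

I'm less comfortable treating the first portion out as an inventory of everything damaged. That works only if worsening injury leaves the evidence equally countable and equally quick to appear.

In rat livers the first portion misleads: severe cold ischemia gives about an eighth of the hepatocyte share that moderate ischemia gives, perhaps because cells lyse or are slow to detach. So our curve might rise and then fall, making the longest-stored organs look sound. For human tissue, that is only a suspicion.

Badly injured rat livers shed their intact hepatocytes later, so I'll propose grading from perfusate accumulated across three hours of recirculation, mixed and drawn before any flush. We should pilot it against the first bag and a final flush, check aspartate aminotransferase alongside, and accept it only if it puts minimally, moderately and severely injured groups in order.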